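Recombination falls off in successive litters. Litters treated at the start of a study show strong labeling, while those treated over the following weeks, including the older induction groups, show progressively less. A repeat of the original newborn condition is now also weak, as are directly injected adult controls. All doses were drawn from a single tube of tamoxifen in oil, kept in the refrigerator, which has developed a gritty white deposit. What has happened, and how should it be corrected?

The tamoxifen has almost certainly crystallized out in the cold. The deposit is the drug, so the oil above it has delivered progressively smaller doses. Weak labeling in the repeated newborn condition and in directly injected adults shows that age or milk transfer cannot explain the decline alone.

Discard the tube, because its concentration is now unknown even if the deposit redissolves. Prepare fresh tamoxifen at 10 to 20 mg/mL in corn oil, shaking at 37°C for several hours or overnight, protected from light, until completely clear. Make it fresh for each dosing series, or freeze single-use aliquots at -20°C for up to about a month. Warm and mix each aliquot, and inspect it against a light before drawing a dose. The lower concentration is less prone to crystallizing.

Confirm the correction in two or three reporter adults or one newborn litter, examining labeling about a week later. If it remains weak, try new powder, then recheck the breeders' Cre and reporter genotypes.

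The age comparison needs repeating, since older induction groups also received weaker drug. Plotting labeling against dosing date will help identify the affected litters, which should not be taken as evidence of lower recombination at older ages. In the repeat, interleave the age groups and include a positive control for each preparation.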